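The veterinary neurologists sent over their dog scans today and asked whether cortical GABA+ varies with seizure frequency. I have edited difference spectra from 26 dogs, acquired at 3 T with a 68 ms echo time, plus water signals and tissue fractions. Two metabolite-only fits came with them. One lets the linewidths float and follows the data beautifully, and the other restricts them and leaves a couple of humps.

That beautiful fit could mislead me. With macromolecules missing from the basis, GABA may have expanded to swallow them and the separate 3.2 ppm signal, obscuring differences between dogs. I will draw each GABA component and baseline over the averaged data, and favour the model whose GABA avoids 3.2 ppm and whose baseline stays level under 3.0 ppm, whatever humps remain. Water-referenced estimates without tissue correction should also climb with grey matter fraction, but 26 dogs cannot settle that. I am borrowing human experience here, so I need to see those curves.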